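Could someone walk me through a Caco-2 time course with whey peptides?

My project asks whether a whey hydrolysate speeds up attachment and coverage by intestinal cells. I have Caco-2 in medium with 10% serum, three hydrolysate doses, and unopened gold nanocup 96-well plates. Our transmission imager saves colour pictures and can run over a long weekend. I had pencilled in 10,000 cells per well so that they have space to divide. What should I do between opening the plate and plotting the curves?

The biggest gains come from coating with polyethyleneimine (PEI) and doubling your cell number. Nanocups sense only a thin zone above the gold, so weak adhesion means weak signal. A positively charged PEI film pulls Caco-2 into closer contact, typically giving more attachment and signal than untreated gold with serum, poly-L-lysine or collagen IV. Expect sparse readings from 10,000 cells and stable ones from 20,000.

Labs have had mixed success, and the recipe rests on one line and platform, so begin with a pilot. Compare those surfaces, vary the cell number, and titrate PEI over 0–1,000 µg/mL. Keep the lowest concentration that saturates the signal with consistent replicates and healthy cells, probably about 100 µg/mL. A density of 20,000 is not a proven optimum, and it needs scaling if your well area differs.

1. Pipette 50 µL of sterile 100 µg/mL PEI into the wells, including blanks, and leave for two hours at 37°C.
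2. Rinse twice with sterile water, as leftover dissolved PEI is toxic.
3. Equilibrate with warm medium containing each well's hydrolysate dose, then image the cell-free baseline. Both film and medium alter refractive index, so an earlier baseline would mislead you.
4. Exchange for 100 µL of matching medium carrying 20,000 cells.
5. Collect an image every 15 minutes for 72 hours.
6. Choose the colour channel that responds most to sucrose standards, which may well be red. For each frame, calculate corrected intensity = pixel intensity − mean cell-free background, and plot covered area and amplitude.
7. Look for a plateau near 72 hours. Verify full coverage from the images or with crystal violet, and make sure coated blanks stayed flat. Coverage does not demonstrate tight junctions.

Include some uncoated or collagen-coated wells with and without hydrolysate, because it is unknown whether PEI binds charged peptides or hides their effects on attachment. If you later study matrix-specific adhesion, use that matrix as the coating.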